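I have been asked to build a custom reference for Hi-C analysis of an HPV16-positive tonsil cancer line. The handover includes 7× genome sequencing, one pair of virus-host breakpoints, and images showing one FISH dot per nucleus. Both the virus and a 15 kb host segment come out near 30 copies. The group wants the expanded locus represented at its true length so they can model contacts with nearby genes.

The length depends on the repeat count, and 30 is only a whole-cell total. Some copies could form a separate head-to-tail block of pure virus. With only two host junctions, it could be invisible at 7×, and neither one dot nor similar depths excludes it. I could end up building in repeats that aren't there and attributing another array's contacts to this one.

Before building, I need a virus-probed Southern from the Hi-C passage. A noncutting digest will check for episomes. A single-cut digest will separate unit-length virus, at 7.9 kb, from the junction bands my breakpoints predict. My working repeat count becomes 30 × junction signal / total signal.

I'll check that by two-color fiber-FISH for virus and flank on counterstained DNA, classifying around a hundred viral fibers, including flankless ones. Breakage shortens arrays, so I'll use the highest alternating counts.

Any virus-only array stays unplaced, since fibers alone cannot locate it. Meanwhile, I'll label the length provisional and anchor contacts on junction and flanking reads.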